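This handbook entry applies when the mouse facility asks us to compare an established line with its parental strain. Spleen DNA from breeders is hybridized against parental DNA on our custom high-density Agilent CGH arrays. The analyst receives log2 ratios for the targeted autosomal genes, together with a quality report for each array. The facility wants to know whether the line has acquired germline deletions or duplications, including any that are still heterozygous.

Call at a permissive threshold, then select intervals whose individual probes come near a full one-copy shift. Do not clean up the output by raising the threshold. The ADM-2 score is roughly |mean log2 ratio| × √(probe count) / noise, so lengthy, low artifacts can outrank short, real variants. Going from 6 to 8 can forfeit half the true calls with little gain in precision.

1. Check the derivative log ratio spread. The target is 0.2 or below, and 0.3 or above requires a repeat, because noisy arrays reproduce poorly.
2. Set ADM-2 to 6, switch on centralization and GC correction, and switch off Fuzzy Zero. Short variants often only just qualify even with these settings.
3. List intervals with two or more probes and an absolute mean greater than 0.3. A three-probe minimum would exclude some real events.
4. Apply the main filter: at least one third of the probes must reach +0.5 in a gain or −0.8 in a loss, and a three-probe interval needs two. Heterozygous changes ideally sit at +0.58 and −1, levels that shallow artifacts seldom approach.
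5. View all profiles, including targets with no call, because the software overlooks some variants. Mark candidates likely, possible or unlikely relative to nearby probes and array noise, and obtain a second person's review.
6. Validate reportable changes by qPCR. A persuasive plot can still be wrong, particularly near a centromere.
7. Hybridize some samples twice, since disagreement between runs helps estimate what is being missed.

These settings are approximate and lack broad validation. Before adopting them for a design, count how many confirmed and refuted calls each alternative preserves. Include small known variants, as large controls pass regardless, and relax step 4 if true ratios are compressed. Never apply the amplitude filters to mosaic founders or tumours, in which genuine changes can be faint.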